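At 400 °C in oxygen, bare carbon nanotubes remain nearly intact, so weight lost by polyamine-coated tubes is often assigned to the coating. Yet coated tubes probably burn along with their polymer, and the coating is overestimated even after subtracting a bare-tube blank.

The S9.6 antibody similarly overreports DNA:RNA hybrids in bacterial extracts, because it also binds double-stranded RNA. That contaminant can even rise and fall as hybrids are expected to. In both cases, something missing from the blank adds to the sample's total.

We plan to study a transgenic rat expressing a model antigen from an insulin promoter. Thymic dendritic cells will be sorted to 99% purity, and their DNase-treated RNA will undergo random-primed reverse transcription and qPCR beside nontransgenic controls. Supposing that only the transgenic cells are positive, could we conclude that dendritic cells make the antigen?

Here too the blank lacks a possible contributor, which would therefore be counted as target. Antisense transgene RNA, like burning carbon or double-stranded RNA, would give the same signal as the thing sought, and nontransgenic cells cannot contain it. We might credit dendritic cells with an antigen that they never make.

Whether this rat produces antisense is unknown. In mice, it may explain why RIP-mOVA gives Ova signal in dendritic cells and other antigen-presenting subsets, while RIP-OVAhi gives it only in mature medullary epithelium. Conclude only that transgene RNA is present, and examine this line's strands directly:

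1. Compare transgene and epithelial marker levels, each relative to mature medullary epithelium, to assess carryover.
2. Copy sense RNA with the reverse primer and, separately, antisense with the forward primer.
3. Subtract an enzyme-only, no-primer background, changing to tagged primers if it is large.
4. Quantify both strands against standards.
5. Confirm where sense RNA lies by in situ hybridisation with cell markers.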